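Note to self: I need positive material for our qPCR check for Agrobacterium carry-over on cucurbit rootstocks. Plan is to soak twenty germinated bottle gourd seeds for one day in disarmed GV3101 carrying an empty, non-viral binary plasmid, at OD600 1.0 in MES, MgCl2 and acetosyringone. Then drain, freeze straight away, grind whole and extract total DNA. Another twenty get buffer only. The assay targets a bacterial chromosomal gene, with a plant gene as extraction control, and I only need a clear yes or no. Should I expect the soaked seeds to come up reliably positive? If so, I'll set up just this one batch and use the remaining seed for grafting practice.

The qPCR will register copies of a bacterial chromosomal sequence in the extract. I want a positive to mean that Agrobacterium is present on plant material, so the cells have to stay with the seeds, release their DNA and amplify against the plant background. Nothing in that sequence requires T-DNA transfer or expression. Whether bottle gourd transforms readily is therefore irrelevant, as is the inability of an empty, non-viral plasmid to spread.

Retention is the step I haven't actually measured, so I should put numbers on it. An OD600 of 1.0 is roughly several hundred million to a billion cells per millilitre. Even ten microlitres left on a drained seed would carry millions of cells, before counting any attached to the radicle or trapped inside the split coat. There is no wash, surface sterilisation or growing-on period to remove them, and grinding the seeds whole keeps the surface in the sample. If some bacteria die during the soak or on freezing, their DNA will still count.

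Could extraction lose that margin? Agrobacterium is Gram-negative and should lyse adequately with grinding and an ordinary plant extraction. If I recovered only a tenth of its DNA and put a hundredth of that into a reaction, I would still have thousands of targets. Seed oils and polysaccharides can inhibit PCR, but inhibition severe enough to erase that signal should also show in the plant gene.

A positive might conceivably come from related bacteria already living on the seeds, and the twenty buffer-only seeds are there to reveal that. These heavily loaded positives won't establish how little carry-over the assay can detect, or whether the cells are alive, but I only need material that gives a clear yes. Twenty seeds is ample for that, and a pilot would merely repeat the same preparation.

So yes, I expect the soaked seeds to come up reliably positive. I'll make the one batch as written and use the remaining seed for grafting practice.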